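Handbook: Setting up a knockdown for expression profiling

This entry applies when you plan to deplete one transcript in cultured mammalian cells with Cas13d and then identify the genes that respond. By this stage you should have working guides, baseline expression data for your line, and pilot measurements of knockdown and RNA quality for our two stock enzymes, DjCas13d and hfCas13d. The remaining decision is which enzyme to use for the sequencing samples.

Most people would pick the strongest knockdown that leaves RNA intact, but DjCas13d can dysregulate hundreds of genes without visible rRNA damage.

1. Look up target abundance first, because abundant targets trigger more bystander cutting. Treat the top 5% as risky, although no safe cutoff is established.
2. Use hfCas13d for these, even at slightly lower knockdown, because it changes far fewer genes.
3. Check locally, because results across labs are mixed. At 24 to 48 hours, divide an untargeted reporter's signal with the targeting guide by its non-targeting signal. Ratios reproducibly below one suggest collateral cleavage.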